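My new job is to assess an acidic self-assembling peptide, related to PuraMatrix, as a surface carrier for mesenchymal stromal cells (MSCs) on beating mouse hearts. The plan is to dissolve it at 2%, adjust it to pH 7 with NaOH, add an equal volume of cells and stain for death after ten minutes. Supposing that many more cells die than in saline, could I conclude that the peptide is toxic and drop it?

I would be judging the material after a treatment that may change its physical form. A step intended to protect cells can make a self-assembling carrier aggregate abruptly, and any injury may then belong to that preparation alone.

PuraMatrix gives me grounds for suspicion. Neutralizing it produces compact aggregates and increases MSC death, probably through those aggregates, whereas cells mixed with the acidic peptide do well. If its relative behaves similarly, I would overestimate toxicity and discard a usable carrier. Nor could I trust a rescue by sonication. With PuraMatrix, that restores viability and passes a slide test, but the coat leaves the heart within an hour, probably because it needed to assemble there. The evidence is thin even for that peptide, and I can't assume that it transfers.

So I could conclude only that the neutralized preparation harms cells. I need an arm with no base, modelled on the PuraMatrix mixture that works at 0.8–1.0% and pH 4–5. I will prepare the peptide in about 10% sucrose, mix it equally with cells in Hanks' balanced salt solution, and try several concentrations, staining against saline at 10 and 60 minutes. If neutralization is at fault, this arm should survive better. Any mixture that passes must then hold labeled cells on a beating heart for an hour with the chest closed.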